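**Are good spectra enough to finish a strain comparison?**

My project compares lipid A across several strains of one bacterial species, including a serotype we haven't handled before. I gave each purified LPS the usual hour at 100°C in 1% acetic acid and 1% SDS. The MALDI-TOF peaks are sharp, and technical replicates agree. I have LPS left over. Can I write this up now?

**Best answer:** First find out how much LPS you cleaved. Intact molecules hardly register, so a small, atypical fraction can produce sharp, repeatable peaks. Although the acid-sensitive bond is conserved, one strain may require roughly quadruple the usual reagent concentrations and time. Core differences are suspected but unproven, and an unfamiliar serotype is only a hint.

For every strain, compare equal loads of hydrolyzed and unhydrolyzed LPS by silver-stained SDS-PAGE, with a known cleaver as a control. Add an unhydrolyzed lane at one-tenth load. If the surviving ladder is fainter than that, cleavage is around 90% or better, and your spectrum stands.

Otherwise, you need a time course. Sample each hour for four hours at 100°C with acid and SDS both at 2%, repeating at 4% if necessary. Redo that strain under the mildest conditions that eliminate the ladder.

Then seek a matching spectrum from an independent preparation heated in 1 M acetic acid at 100°C for 1.5 to 4 hours. Rule out acid-induced losses of phosphate (80 Da), aminoarabinose (131 Da) and acyl chains before claiming biological differences.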